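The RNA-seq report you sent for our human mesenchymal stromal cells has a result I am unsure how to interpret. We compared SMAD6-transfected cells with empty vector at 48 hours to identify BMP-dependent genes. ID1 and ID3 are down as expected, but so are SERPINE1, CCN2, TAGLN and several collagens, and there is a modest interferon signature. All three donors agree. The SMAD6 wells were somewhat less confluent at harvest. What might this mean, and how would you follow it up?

Most likely SMAD6 has dampened TGF-beta signaling as well as BMP, which can happen with overexpression. However, SERPINE1, CCN2 and TAGLN also respond to density and YAP/TAZ, and the interferon signature suggests transfection stress. Donor agreement cannot exclude a shared plasmid prep problem, so I wouldn't call these genes BMP-dependent yet.

1. Titrate SMAD6 and blot for pSMAD2 and pSMAD1/5 after 45 minutes of TGF-beta or BMP. Losing both indicates cross-inhibition.
2. Treat density-matched, untransfected cells with noggin (250 ng/ml) or SB431542 (10 µM), with qPCR at 6 and 24 hours. Suppression by noggin supports BMP dependence, while suppression by SB431542 alone implicates TGF-beta or activin.
3. If neither reproduces it, repeat with fresh endotoxin-free preps and an unrelated protein control, harvesting at 24 hours and checking cell counts and IFIT1.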